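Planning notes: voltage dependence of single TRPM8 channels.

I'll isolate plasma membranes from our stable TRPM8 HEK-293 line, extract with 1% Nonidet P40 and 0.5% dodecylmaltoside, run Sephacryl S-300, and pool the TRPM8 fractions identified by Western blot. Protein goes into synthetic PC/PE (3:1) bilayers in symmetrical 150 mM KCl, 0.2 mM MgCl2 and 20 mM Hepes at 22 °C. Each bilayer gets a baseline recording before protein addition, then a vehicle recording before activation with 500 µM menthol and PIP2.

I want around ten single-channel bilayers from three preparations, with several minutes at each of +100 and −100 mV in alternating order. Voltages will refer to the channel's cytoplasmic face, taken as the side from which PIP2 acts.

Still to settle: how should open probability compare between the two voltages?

I start from TRPM8's own gating: depolarisation favours opening, while cooling and menthol shift activation towards more negative voltages. That voltage sensitivity belongs to the channel, so it should survive reconstitution with PIP2 supplied.

Could I be recording something else? Size exclusion gives an enriched preparation, and a Western blot doesn't exclude native HEK-293 channels. But to mislead me, a contaminant would have to stay quiet in vehicle, open with menthol and PIP2, and dominate bilayers from three preparations despite TRPM8 overexpression. HEK-293 cells have little native menthol-activated current, so that seems unlikely. An occasional stray channel should stand out by its conductance or vehicle activity.

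I also wonder about orientation, since a channel inserted backwards would reverse the apparent dependence. Referring voltage to the side from which PIP2 acts handles that, provided I add it to one side at a time. Lipid flipping should be too slow to confuse the assignment.

Could 500 µM menthol at 22 °C saturate opening at both voltages? It is a strong stimulus, but it would have to push the activation midpoint well below −100 mV. TRPM8's voltage dependence is shallow, and menthol-evoked currents generally retain outward rectification at this temperature. I'd expect the contrast to narrow without disappearing.

So I expect open probability to be clearly higher at +100 mV, cytoplasmic side positive, than at −100 mV. The channel should be open much of the time at +100 mV, with briefer openings and longer closures at −100 mV. My rough estimate is a difference of twofold to severalfold, with the exact size depending on PIP2 and the lipid environment. I'd compare the voltages within each bilayer, as the alternating design allows.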